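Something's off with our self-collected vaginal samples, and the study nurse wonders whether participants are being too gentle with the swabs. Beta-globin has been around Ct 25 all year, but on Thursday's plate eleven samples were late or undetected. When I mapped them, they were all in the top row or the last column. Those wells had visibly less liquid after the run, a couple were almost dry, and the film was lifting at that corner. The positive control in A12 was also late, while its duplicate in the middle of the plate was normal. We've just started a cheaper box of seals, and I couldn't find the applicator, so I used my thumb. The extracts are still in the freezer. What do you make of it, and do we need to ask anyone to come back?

This looks like evaporation from a poorly sealed plate, and nobody needs to come back for now. Gentle swabbing wouldn't follow the plate edges, dry out wells or delay the control in A12. Thumb sealing is the likeliest cause, with the cheaper film possibly contributing.

- Rerun the eleven from the frozen extracts, along with any other samples from the top row, last column or wells that lost volume. Treat their original results as invalid, including target negatives.
- Use the old seals if you have any. Press with an applicator or a stiff plastic card, especially around the perimeter, then spin the plate and check the heated lid setting.
- Wipe down the block and surrounding area as the manufacturer advises, since a lifted seal can leak amplicon, and include no-template controls.
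- Before using the new seals on samples again, cycle a properly sealed plate of water and check the edge volumes. If they drop, change seals. If the old ones fail too, have the lid pressure checked.

I'd expect beta-globin to return to about Ct 25. If a sample stays late, try it at 1:10 for inhibition and re-extract any remaining specimen, and only request another swab if that fails. You can tell the nurse that nothing here suggests a problem with the participants' technique.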